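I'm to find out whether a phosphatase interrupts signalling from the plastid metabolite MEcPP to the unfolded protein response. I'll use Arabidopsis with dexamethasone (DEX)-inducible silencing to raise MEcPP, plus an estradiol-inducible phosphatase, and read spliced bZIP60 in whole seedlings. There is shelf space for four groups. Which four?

Switching the gene on changes two things, protein and medium, and anything the medium does will be booked to the protein. Vesicle transport assays have this trouble: calcium can seem to regulate a transporter that lacks its calcium sensor, probably by stabilising the membrane.

My sensorless version is the parental silencing line. The evidence is thin, but estradiol can blunt this marker even there, without changing silencing or MEcPP. Lower marker with normal MEcPP is exactly what I'd misread as a downstream block.

So the parent gets both inducers in run one, and unstressed baselines wait. I'll put both lines on DEX, each with estradiol or vehicle, dosed together after germination. I'll place the phosphatase in the pathway only if its line's log2 drop convincingly exceeds the parent's.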